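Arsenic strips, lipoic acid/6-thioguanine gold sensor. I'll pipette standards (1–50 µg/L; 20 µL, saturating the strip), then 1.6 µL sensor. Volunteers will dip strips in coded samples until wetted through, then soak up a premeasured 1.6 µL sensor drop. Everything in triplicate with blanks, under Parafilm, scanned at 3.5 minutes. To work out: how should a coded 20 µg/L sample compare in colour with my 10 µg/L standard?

Let's count what each strip receives. Our 10 µg/L standard delivers 0.2 ng of arsenic in 20 µL. Since that volume saturates the paper, a strip dipped until wet through takes up about the same amount, so the coded sample delivers roughly 0.4 ng.

Could dipping erase that difference? Uptake would have to fall by half, whereas drainage or a clinging droplet might change it by roughly 10 to 20%. Filling stops when the pores are full, so a brief dip doesn't keep accumulating arsenic. The sensor is added afterwards, so it cannot wash out into the sample.

Next we check the sensor transfer. A saturated strip has little suction left, but the 1.6 µL drop is only 8% of the liquid already there and merges with it on contact. From a non-wetting surface such as Parafilm, nearly all of it should transfer. Our pipetted sensor also lands on saturated paper, so dilution is similar, although the spot shape may differ. Both strips then develop under cover for the same 3.5 minutes, timed from sensor contact.

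We therefore have about twice the arsenic for the same amount of gold. The coded 20 µg/L sample should show more aggregation than the 10 µg/L standard, shifting further from red towards purple-blue, and should scan close to our pipetted 20 µg/L standard. The colour change needn't be exactly double, so we read it from the full calibration curve.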